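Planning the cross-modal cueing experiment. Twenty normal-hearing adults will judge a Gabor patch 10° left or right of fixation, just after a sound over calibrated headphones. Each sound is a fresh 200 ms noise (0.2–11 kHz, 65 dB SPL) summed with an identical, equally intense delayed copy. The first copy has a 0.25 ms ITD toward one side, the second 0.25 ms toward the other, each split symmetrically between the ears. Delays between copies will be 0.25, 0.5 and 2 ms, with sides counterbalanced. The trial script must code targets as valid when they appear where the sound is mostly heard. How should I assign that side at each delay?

My instinct is to code the first copy's side throughout, on grounds of precedence. But my delays are comparable to the ITD, so I should work out what each ear receives. If the first copy points left, the copies arrive at the left ear separated by the delay plus 0.25 ms, and at the right by the delay minus 0.25 ms. Both pairs share the same midpoint. I am really making two different comb filters, with potentially large level differences between the ears.

At 0.25 ms, the copies coincide in the right ear and add fully. The left has a 0.5 ms separation, giving notches at 1 kHz, 3 kHz and so on. The right is about 3 dB stronger overall and weaker at no frequency, with no consistent timing lead to oppose it. That should be heard toward the second copy.

At 0.5 ms, the separations are 0.75 and 0.25 ms. Overall levels nearly match, but the left ear has a notch near 670 Hz, so the right wins by about 8 dB at 500 Hz and 13 dB at 750 Hz. That influential region favours the second copy, although 1–3 kHz favours the first by around 5 dB. Listeners could disagree or hear a split image.

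At 2 ms, notches recur roughly every 500 Hz in both ears, so the level advantages alternate quickly and largely average out, leaving ordinary precedence to favour the first copy. Fresh noise won't rescue the shorter delays, because every sample gets the same filtering. Nor can I trust a fraction of a millisecond of clean onset to outweigh 200 ms of imbalance.

I'll code the second copy's side at 0.25 ms and the first copy's at 2 ms, both fairly confidently. At 0.5 ms I only lean toward the second, so a brief left/right judgement block will set each listener's label beforehand, with inconsistent listeners left unassigned at that delay.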